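A hasty reader takes dimmer fluorescence to mean fewer particles. Yet coating fluorescein-labelled porous silica with the polymer PEG-PEI can dim each particle severalfold, possibly by acidifying the dye's surroundings.

Enzyme closure, timed by trapping the closed form with a ligand, can mislead too. A mutation that slows the trapping chemistry makes closure itself look slow. In both cases, the experimental variable changes the detection step.

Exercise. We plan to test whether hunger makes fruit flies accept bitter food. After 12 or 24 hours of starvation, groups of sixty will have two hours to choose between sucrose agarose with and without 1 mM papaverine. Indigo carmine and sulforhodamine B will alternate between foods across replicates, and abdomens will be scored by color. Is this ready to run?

Solution. The additive shares its food with the label, and anything that dims a label makes what it marks seem scarcer. Papaverine matches the coating or mutation, and dye matches the fluorescein or trap. As it happens, papaverine food gradually reduces indigo carmine's visibility, by an unknown mechanism. Blue bitter meals can be missed, inflating avoidance, lowering apparent participation and concealing the acceptance we want to measure.

Change the plan first. Particle brightness can be calibrated, but no correction factor exists here. Always color the papaverine food with sulforhodamine B (0.5 mg/mL) and the plain food with indigo carmine (0.25 mg/mL). Since this leaves dye preference uncancelled, add plates of red against blue sucrose at both starvation times.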